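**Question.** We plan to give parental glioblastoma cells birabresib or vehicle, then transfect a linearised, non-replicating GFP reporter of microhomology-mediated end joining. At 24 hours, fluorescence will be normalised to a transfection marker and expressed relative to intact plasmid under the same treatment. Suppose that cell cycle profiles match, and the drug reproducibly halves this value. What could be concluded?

**Model answer.** A broadly acting drug is being judged by fluorescence, and treatments can change an indicator without changing what it indicates. Curcumin, for instance, dims the tracer DiD in oil droplets by an unknown mechanism, mimicking reduced uptake. Birabresib itself can light up chromosomal EJ2-GFP without a nuclease, concealing inhibited repair.

That concern applies to a reporter residing in the genome, which parental cells lack, and added background would hide a decrease rather than create one. Their substrate arrives already cut, while general effects on expression are accounted for by the intact plasmid.

The result can therefore be read as it stands, with no further background control. Birabresib reduces microhomology-mediated joining of this substrate by about half. Report this as inhibition of plasmid repair, which supports, without proving, inhibition at chromosomal breaks.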